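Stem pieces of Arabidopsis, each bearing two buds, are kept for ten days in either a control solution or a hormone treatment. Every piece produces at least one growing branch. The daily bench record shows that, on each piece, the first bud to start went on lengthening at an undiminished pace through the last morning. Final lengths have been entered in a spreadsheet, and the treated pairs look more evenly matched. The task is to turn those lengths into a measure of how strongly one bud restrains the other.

Each final length is a small starting length plus accumulated growth. Inhibition reduces that growth by delaying a bud or slowing it.

Call the longer length L and the shorter S, and let q = S/L. Comparable buds growing freely together give q near 1, whereas strong suppression gives q near 0. The longer bud's share of the total, called the relative growth index, is therefore

RGI = L/(L + S) = 1/(1 + q),

which rises from 0.5 for equal growth to 1 for complete dominance.

Reading this as competition requires that earlier suppression remain visible at harvest. That fails if the leader arrests and the other bud is released. L then stays fixed while S increases, driving RGI toward 0.5 however strong the original inhibition was.

Here, every leader maintained its pace through the final measurement. There was no interval with L fixed and S catching up, so the endpoint serves its purpose. Compute RGI for each piece from the spreadsheet and compare the two groups. A lower value under treatment supports weaker competition.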